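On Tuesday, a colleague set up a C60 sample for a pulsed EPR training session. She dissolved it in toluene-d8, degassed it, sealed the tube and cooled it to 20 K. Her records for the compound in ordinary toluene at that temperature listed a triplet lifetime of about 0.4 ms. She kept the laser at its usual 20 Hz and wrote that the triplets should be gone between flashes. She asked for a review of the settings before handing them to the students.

Her settings are sound. Carrying a lifetime over to a deuterated glass becomes risky when the total decay rate is only a few per second. In that regime, solvent deuteration can remove a contribution of around 1 s⁻¹ and noticeably prolong the triplet, even in a molecule without hydrogens.

Her lifetime is 0.4 ms, which corresponds to 2,500 s⁻¹. Taking away about 1 s⁻¹ would change it by less than a tenth of a percent. The molecule's own decay dominates, so she can use the recorded value as it stands and follow the normal routine.

First, she should choose the fraction of triplets allowed to survive until the next flash. A value of r = 0.01 is adequate for this session.

Second, she should calculate the ceiling on the repetition rate from f ≤ 1/[τ ln(1/r)]. With τ = 0.0004 s, this is about 540 Hz. At 20 Hz the flashes are 50 ms apart, or 125 lifetimes, so carryover is negligible.

Third, she should find the echo shortly after the flash, optimize the microwave pulses and keep the laser energy low enough to avoid warming the glass.

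Fourth, she can make the customary check of dropping to 10 Hz and comparing the signal per shot. A difference would point toward heating or a change in laser pulse energy, since surviving triplets could not explain it.

Finally, she should record the solvent and its isotopic composition, the temperature, the pulse energy and the repetition rate, noting that the quoted lifetime came from ordinary toluene.

She needs no extra lifetime allowance or additional comparison sample. The session can go ahead at 20 Hz.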